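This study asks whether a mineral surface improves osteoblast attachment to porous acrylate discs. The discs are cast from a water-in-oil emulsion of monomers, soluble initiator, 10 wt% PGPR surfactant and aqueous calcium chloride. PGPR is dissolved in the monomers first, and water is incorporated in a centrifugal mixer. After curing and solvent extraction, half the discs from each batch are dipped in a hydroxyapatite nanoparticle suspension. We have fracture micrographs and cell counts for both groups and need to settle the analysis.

Mixing order becomes a concern when particles and a small surfactant dose must stabilize the same emulsion. Premixing can then prevent stability, while adding surfactant last can leave sealed pores. In that setting, one would emulsify by shaking and add monomer-diluted surfactant ahead of the final water portion, verifying the outcome by microscopy because experience across laboratories is uneven.

Here the hydroxyapatite first meets the polymer after curing. PGPR stabilizes the droplets alone, so premixing and centrifugal mixing are appropriate, and the analysis will proceed conventionally.

1. We will measure pore and window diameters on coded micrographs, sampling each disc in the same way and noting any openings blocked by the dip coating.
2. We will confirm surface mineral with alizarin red, using undipped discs to establish background staining.
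3. We will average cell counts for each treatment within each batch, treating the batch as the independent replicate.
4. We will subtract the undipped average from the dipped average for every batch and report the mean paired difference with its 95% confidence interval.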